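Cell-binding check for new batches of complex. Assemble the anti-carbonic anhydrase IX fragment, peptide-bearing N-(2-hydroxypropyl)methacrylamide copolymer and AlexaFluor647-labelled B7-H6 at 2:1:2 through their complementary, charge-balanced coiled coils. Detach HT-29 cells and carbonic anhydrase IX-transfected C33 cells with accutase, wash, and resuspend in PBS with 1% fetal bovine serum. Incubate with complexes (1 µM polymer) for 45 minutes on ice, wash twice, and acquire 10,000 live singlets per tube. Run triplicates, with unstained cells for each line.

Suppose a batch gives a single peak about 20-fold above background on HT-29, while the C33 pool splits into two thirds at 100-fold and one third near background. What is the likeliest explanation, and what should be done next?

Nonspecific adhesion deserves consideration because unstained cells control only for autofluorescence. However, the polymer is hydrophilic, the paired coils carry little net charge, the sulfonated dye has little membrane affinity, and serum provides blocking. Ice suppresses uptake, while gating excludes dead cells and clumps. Most tellingly, one third of the C33 cells remain near background in the same tube. Stickiness would have to differ roughly 100-fold between otherwise similar cells to explain the split, which is implausible.

Accutase could trim surface carbonic anhydrase IX, and washing could remove weakly bound complex. Both act on the whole suspension, so they should lower or broaden the peak, rather than strip one third of the cells while leaving the rest bright. Poor assembly would likewise affect every cell.

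The likeliest explanation is a mixed transfectant pool in which about one third of the cells have lost, silenced or never acquired expression. The single HT-29 peak fits lower, more uniform endogenous expression, and the batch appears to bind properly. The next step is to stain the C33 pool with an independent, noncompeting carbonic anhydrase IX antibody, expecting the complex-negative cells to lack antigen. The pool can then be sorted, recloned or replaced with an earlier passage, without remaking the complex.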